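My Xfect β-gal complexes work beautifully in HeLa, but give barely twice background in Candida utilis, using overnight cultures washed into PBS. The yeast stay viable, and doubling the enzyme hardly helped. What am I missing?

Most likely it's the PBS and the overnight cultures. Both reduce Xfect delivery into C. utilis, so extra enzyme won't help much. Skip spheroplasting, since even β-gal, at about 465 kDa, enters about as well with the wall on.

Dilute into fresh YPD, regrow and harvest below an OD600 of 1. Wash and resuspend at 4 × 10⁷ cells per ml in salt-free 10 mM MES, pH 6.0, then add complexes for an hour. Run PBS alongside to check the gain.

Include enzyme without Xfect, and trypsinise before assaying (1% in PBS, five minutes at 37°C, then wash), because your twofold signal could be surface-bound. If delivery stays poor, try another cargo such as GFP, or electroporation.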